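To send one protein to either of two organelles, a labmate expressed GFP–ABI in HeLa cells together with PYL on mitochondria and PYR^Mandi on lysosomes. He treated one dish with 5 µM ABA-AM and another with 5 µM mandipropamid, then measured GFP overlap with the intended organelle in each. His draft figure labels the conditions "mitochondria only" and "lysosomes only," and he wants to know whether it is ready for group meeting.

The "mitochondria only" label is unsupported. PYR^Mandi keeps a weak response to its parent receptor's ligand, so 5 µM ABA-AM probably sends some ABI to lysosomes despite competition from PYL. The other label is safer, because mandipropamid does not measurably activate PYL. He should score both organelles before and after each treatment, then lower ABA-AM stepwise. Around 200 nM, he can expect stray binding below 10%, with mitochondrial recruitment within about ten minutes. Support for that dose is limited to COS-7 cells, so he should verify both outcomes in HeLa.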